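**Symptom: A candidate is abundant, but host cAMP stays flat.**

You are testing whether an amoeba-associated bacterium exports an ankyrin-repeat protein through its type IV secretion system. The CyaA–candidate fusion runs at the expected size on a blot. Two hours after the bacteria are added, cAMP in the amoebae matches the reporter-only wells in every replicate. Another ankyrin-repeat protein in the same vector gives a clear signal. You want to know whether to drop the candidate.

**Action:** Mark it inconclusive and move CyaA to its C-terminus, keeping the promoter and backbone and removing the intervening stop codon. Some substrates need this arrangement even though type IV signals are generally C-terminal. An abundant fusion can be undeliverable, and proteins sharing repeats may need opposite arrangements.

Check expression, then run both versions in wild type and a secretion mutant. Accept either if it reproducibly exceeds background and falls clearly in the mutant. How often this rescues a candidate is unknown, so build both versions for future candidates too.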